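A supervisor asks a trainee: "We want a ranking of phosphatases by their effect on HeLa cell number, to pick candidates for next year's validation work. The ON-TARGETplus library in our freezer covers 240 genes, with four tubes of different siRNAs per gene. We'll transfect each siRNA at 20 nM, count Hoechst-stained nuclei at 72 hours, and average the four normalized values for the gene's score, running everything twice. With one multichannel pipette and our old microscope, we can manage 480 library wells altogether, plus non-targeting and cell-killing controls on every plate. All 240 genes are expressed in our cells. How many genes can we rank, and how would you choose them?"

As proposed, each gene takes four siRNAs in duplicate, or eight wells, so 480 wells cover 60 genes. Expression offers no basis for excluding the other 180, and choosing by annotation would favour familiar phosphatases while leaving three quarters of the library untested.

However, the four siRNAs are kept apart through transfection and imaging only to be merged into one average. The ranking never uses their separate identities. They could instead be combined before transfection, at 5 nM each and the same 20 nM total. Each gene then needs two wells, and all 240 fit.

Pooling lowers the dose of each duplex, but effective siRNAs generally work well at 5 nM in readily transfected HeLa cells. A weak duplex may compete with a strong one for loading into RISC, yet it would also dilute the score in the original average. A pool will not reproduce that average exactly, nor does it need to, since both are proxies for the effect of losing the gene. Results are mixed across labs, however, on whether the pool is an equally reproducible proxy.

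The more serious concern is that one duplex may reduce cell number through an unintended target. That would contaminate the average too, and lower individual doses and the ON-TARGETplus modifications tend to lessen it. What pooling does give up is the chance to see disagreement among the four sequences. Because only aliquots are mixed, the original tubes remain available for that test on the few genes where it matters.

Preparing the pools takes 960 transfers into three 96-well plates, a one-time job that adds no transfection or imaging wells. The existing controls on every plate still provide normalization and reveal failed transfections.

All 240 genes can therefore be ranked, with no preselection, by running one four-siRNA pool per gene twice. Some leading hits may be off-target, so next year's validation should begin by testing their four siRNAs separately.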